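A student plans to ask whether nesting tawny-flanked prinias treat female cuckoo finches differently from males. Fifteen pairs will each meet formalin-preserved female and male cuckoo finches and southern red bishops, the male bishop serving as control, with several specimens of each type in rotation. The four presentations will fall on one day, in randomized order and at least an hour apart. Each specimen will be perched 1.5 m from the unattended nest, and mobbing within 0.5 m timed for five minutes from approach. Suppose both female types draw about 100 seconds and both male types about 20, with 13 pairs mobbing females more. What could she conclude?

My first thought is that model presentations were largely developed with taxidermic mounts, and they rely on a motionless bird carrying the cues that a host uses. Do formalin-preserved specimens keep those cues? Formalin fixes soft tissue but largely spares feather keratin and melanin, so dry, tidy specimens should retain their shape and streaking. Bright male colours could dull somewhat, but to create this result, preservation would have to distort both species along sex lines across several specimens. That seems unlikely, and 100 seconds of close mobbing suggests that the females are convincing enough.

I also wonder about four trials in one day, since a pair could stay agitated or grow used to intruders. An hour may not erase that entirely. But carryover would have to produce an 80-second gap, with females repeatedly landing in the favourable positions. Randomized order makes that improbable across fifteen pairs, so I would expect some added scatter at most. Thirteen of fifteen in one direction gives a two-sided sign-test probability of about 0.007.

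I think she could conclude that nesting prinias mob female cuckoo finches much more than males, about five times as long, using appearance alone. The response is not specific to the parasite, because harmless female bishops draw about as much, while male cuckoo finches are treated like the control. That fits prinias generalizing their defence to birds that resemble the female parasite. It is consistent with female cuckoo finches mimicking bishops, although it does not establish mimicry or show that prinias cannot distinguish live females.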